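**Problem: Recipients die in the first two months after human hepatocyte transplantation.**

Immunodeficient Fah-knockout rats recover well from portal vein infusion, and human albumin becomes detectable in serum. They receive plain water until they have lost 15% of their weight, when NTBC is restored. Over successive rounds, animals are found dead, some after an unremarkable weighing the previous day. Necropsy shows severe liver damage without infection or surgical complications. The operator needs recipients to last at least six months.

Most people first tighten the threshold to 10%, but heavy losses are still likely. Weight is an unreliable guide to liver injury in these rats, so either threshold can be reached too late. Leaving them on a continuous low dose only delays death.

**Remedy:** Restore NTBC on preset dates. Alternate 7 days at 0.2 mg/L with 4 days at 5 mg/L until the experiment ends. For new recipients, give retrorsine (30 mg/kg intraperitoneally) two weeks before transplantation and start cycling one week before it. Write every bottle change on the cage card, including weekends, since stretching the low phases to nine days can kill about half the animals. Falling weight or illness still warrants early rescue or a humane endpoint, but a healthy appearance never justifies delay.

**Verification:** This regimen has limited support, and the contribution of timing alone is unknown. In a few untransplanted rats from your colony, confirm that the low dose causes substantial injury, then use survival, ALT, AST and fibrosis to choose the longest phase tolerated repeatedly.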